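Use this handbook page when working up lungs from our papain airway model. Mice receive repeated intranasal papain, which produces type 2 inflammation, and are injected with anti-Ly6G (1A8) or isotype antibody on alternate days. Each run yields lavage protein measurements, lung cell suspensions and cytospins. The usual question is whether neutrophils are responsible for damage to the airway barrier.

1. Stain eosinophils for Ly6G in papain-exposed mice that never received 1A8. Inflamed eosinophils can carry this target, and naive mice may mislead. Include a fluorescence-minus-one tube, since staining can be dim.

2. Keep Ly6G out of both granulocyte gates, because injected antibody masks it and excluding positive cells hides the susceptible eosinophils. Take eosinophils as high-side-scatter, CD11b-positive, Siglec-F-positive, CD11c-low events, and confirm by morphology.

3. Always count eosinophils per lung, alongside neutrophils and CD4 T cells. This step matters most, as successful neutrophil depletion says nothing about what else was lost. Calculate percent loss as 100 × (1 − treated count / isotype count).

4. If eosinophils decline, run anti-CCR3 against its own isotype to learn what their loss does alone. Check that neutrophils survive and that eosinophil removal matches or exceeds that with 1A8.

5. Credit neutrophils with protection by 1A8 only if eosinophils stayed intact or their depletion did nothing. If both antibodies protect, eosinophil loss could account for both, so test 1A8 in mice that already lack eosinophils.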